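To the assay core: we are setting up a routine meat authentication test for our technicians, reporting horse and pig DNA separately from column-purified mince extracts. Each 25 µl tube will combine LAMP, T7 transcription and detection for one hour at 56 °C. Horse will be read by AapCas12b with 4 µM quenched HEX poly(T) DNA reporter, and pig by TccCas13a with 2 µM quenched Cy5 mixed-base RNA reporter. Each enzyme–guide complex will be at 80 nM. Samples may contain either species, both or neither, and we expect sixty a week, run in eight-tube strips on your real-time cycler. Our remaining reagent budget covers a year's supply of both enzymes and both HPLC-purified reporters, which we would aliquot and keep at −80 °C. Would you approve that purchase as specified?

Temperature is my first thought, since 56 °C is low for LAMP and high for ordinary T7 polymerase. But both Cas enzymes are thermostable, Bst works there, and thermostable T7 variants exist, so that is no reason to reject these reagents. Column purification should remove most inhibitors from mince, and HEX and Cy5 are well separated on a cycler. A year in aliquots at −80 °C is also reasonable.

The harder question is whether each colour belongs to only one species. The guides determine which enzyme switches on, but once active, either enzyme meets both reporters. Cas13 is an RNase, so I expect it to spare poly(T) DNA. The reverse is less secure. Cas12 enzymes prefer single-stranded DNA, but collateral cleavage in that family can extend to RNA. Some laboratories see false signals from this in a shared tube, while others do not. Here, up to 80 nM activated AapCas12b would spend much of an hour with 2 µM mixed-base RNA reporter. The 4 µM DNA reporter should compete at first, but that protection would fade as it is consumed.

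If that cleavage is appreciable, horse-only mince would produce Cy5 signal and be reported as containing pig too. Because true mixtures are among your samples, technicians could not dismiss a double positive, and a weak one would resemble minor pork contamination. No-template controls would look clean. I cannot tell whether it will happen with your reporter sequence, but nothing you describe excludes it, and this order would leave no money to change the reporter or enzyme.

So I would not approve the year's supply as specified, and I am confident that a small initial order is the better decision. Use it to run the complete duplex for the full hour on high-input horse-only and pig-only DNA, alongside blanks and horse containing pig at your reporting limit. Include horse-only tubes lacking TccCas13a, where a Cy5 rise above the blank would point to AapCas12b. Release the bulk order once each single species leaves the other channel at baseline and the mixture reads correctly.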